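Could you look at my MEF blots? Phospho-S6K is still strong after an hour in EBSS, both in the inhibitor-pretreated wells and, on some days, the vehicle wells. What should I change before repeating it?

I'd change the washes first, because vehicle wells that fail on some days most likely reflect incomplete starvation. No blot images came through, so I'm going by your description.

- Leftover medium can sustain the signal. Rinse twice with warm EBSS, aspirate completely, and starve in 2 mL per well of a six-well plate. Leave serum out, or use dialysed serum, since ordinary FBS supplies amino acids.
- Dense cultures can starve unevenly. Seed a fixed number the day before, aim for 60 to 70% confluence, and give fresh medium two hours before starting.
- An hour may miss the trough, since autophagy releases amino acids that reactivate mTORC1, although that usually takes longer. A time course will show this.
- The band may be misleading. Use phospho-T389, confirm that it lines up with total p70 S6K, and avoid saturated exposures.

The pretreated wells may be showing a real effect, depending on the inhibitor. Cycloheximide and other translation blockers spare intracellular amino acids and deplete the mTORC1 inhibitor REDD1, so strong phospho-S6K is expected and washing won't fix it. If you need mTORC1 off while translation is blocked, add Torin1. If your drug is an mTOR or PI3K inhibitor, the band should be weak or gone, so suspect the stock or antibody. Whatever it is, keep it in the EBSS so that it doesn't wash out.

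Before the full repeat, run one vehicle-only pilot with fed cells, 15, 30, 60 and 120 minutes of EBSS, and a 15-minute amino acid add-back. Include a 60-minute EBSS well with 250 nM Torin1 or 100 nM rapamycin. A band that survives fresh drug is probably nonspecific, while one that falls and returns means you should harvest earlier.

If the band is drug-sensitive but never falls with starvation, try fresh EBSS and an early-passage wild-type vial, since MEFs with TSC or GATOR1 defects resist starvation.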